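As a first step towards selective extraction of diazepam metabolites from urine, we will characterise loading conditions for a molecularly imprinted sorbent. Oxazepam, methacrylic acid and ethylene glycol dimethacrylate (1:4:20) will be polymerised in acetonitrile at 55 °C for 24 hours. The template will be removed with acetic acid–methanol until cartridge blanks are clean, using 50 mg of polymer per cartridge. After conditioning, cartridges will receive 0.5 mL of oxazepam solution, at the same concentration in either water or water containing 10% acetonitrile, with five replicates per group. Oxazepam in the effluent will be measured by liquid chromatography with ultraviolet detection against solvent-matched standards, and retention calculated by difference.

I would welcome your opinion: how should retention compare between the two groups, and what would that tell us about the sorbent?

Retention should be high in both groups, probably nearly complete from water and the same or slightly lower with 10% acetonitrile. That would identify usable loading conditions, but it would not show that the sorbent recognises oxazepam through imprinted cavities.

The reason is that oxazepam is moderately hydrophobic, with a log P of roughly 2, and is uncharged in these solutions. A polymer made mostly of ethylene glycol dimethacrylate acts as a reversed-phase sorbent in water, and 50 mg offers ample surface for a 0.5 mL load at ordinary analytical concentrations. Water also competes with the hydrogen bonds to methacrylic acid on which the imprinting largely depends. A polymer made without any template would therefore probably retain oxazepam about as well. Adding 10% acetonitrile weakens hydrophobic binding, but may not produce measurable breakthrough in so small a volume. Either equal retention or a modest fall is consistent with entirely nonspecific adsorption, and replication cannot separate the explanations.

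To assess recognition, prepare a non-imprinted polymer by the same procedure and run it alongside. After aqueous loading, dry both cartridges and apply washes that disrupt nonspecific binding, such as small portions of acetonitrile or toluene, measuring oxazepam in every fraction. Include an unrelated compound of similar hydrophobicity. Preferential retention of oxazepam on the imprinted polymer through those washes would be the evidence of selectivity needed before moving to urine.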